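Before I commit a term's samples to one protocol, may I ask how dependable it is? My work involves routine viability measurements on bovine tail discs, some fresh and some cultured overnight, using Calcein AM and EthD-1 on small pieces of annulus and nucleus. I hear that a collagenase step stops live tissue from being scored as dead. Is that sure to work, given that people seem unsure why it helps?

You can rely on it for fresh and overnight-cultured bovine discs, whatever the mechanism turns out to be. Expect healthy outer annulus to read about 90%, close to what collagenase-free assays give, though individual pieces will vary. Without the enzyme, most of its live cells stay dark while damaged ones stain red, and it reads only a few percent viable.

Cut bone-free pieces of 3–5 mm and give them 1 hour at 37°C in 1 mg/mL Collagenase P, made up in serum-free high-glucose DMEM. Follow with an hour in the dark at 37°C in 1 mL serum-free medium with 6.3 µM Calcein AM and 0.8 µM EthD-1. After two PBS washes, go straight to the confocal and score green cells as a percentage of green plus red in at least three images per piece.

Take fresh live and killed tissue from every region through the same steps, and use both to fix your imaging settings. Make the digestion standard from your first batch onward.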